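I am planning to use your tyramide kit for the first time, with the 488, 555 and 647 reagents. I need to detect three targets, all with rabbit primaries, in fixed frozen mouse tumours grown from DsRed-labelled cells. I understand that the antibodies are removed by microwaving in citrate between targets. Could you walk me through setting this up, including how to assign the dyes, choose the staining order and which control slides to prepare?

Start by optimising each antibody alone. I would give 647 to the weakest target, 488 to the most abundant because green background is highest, and 555 to the third. DsRed overlaps 555 and can survive boiling in citrate, which would make tumour cells look positive for that target. Survival varies between samples and protocols, so check an unstained tumour section after your full heating schedule, at your intended exposure. If it persists, move that target to 488 or 647 on an adjacent section. You can also try bleaching with peroxide and light before staining, but use 555 only if the red falls to background.

Use well-dried sections on charged slides, since frozen tissue lifts easily. Retrieve if needed, then quench peroxidase with 3% hydrogen peroxide for 10 minutes. In each round, block, apply primary for an hour, anti-rabbit HRP for 30 to 60 minutes and tyramide for 5 to 10 minutes, washing between reagents. Strip in pH 6 citrate at about 95°C for 15 minutes, keeping slides submerged, and cool before continuing. Add DAPI last.

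To choose the order, compare each target after zero, one and two strips. Heat-sensitive epitopes go first, and those that improve go last.

Prepare single stains, a no-primary slide from the same tumour and that unstained section. Most importantly, include a stripping control for each of the first two antibodies: stain, strip, then apply HRP secondary and the next tyramide without new primary. Signal in the new channel above the no-primary level means carryover, so dilute that primary, strip longer or move it last.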